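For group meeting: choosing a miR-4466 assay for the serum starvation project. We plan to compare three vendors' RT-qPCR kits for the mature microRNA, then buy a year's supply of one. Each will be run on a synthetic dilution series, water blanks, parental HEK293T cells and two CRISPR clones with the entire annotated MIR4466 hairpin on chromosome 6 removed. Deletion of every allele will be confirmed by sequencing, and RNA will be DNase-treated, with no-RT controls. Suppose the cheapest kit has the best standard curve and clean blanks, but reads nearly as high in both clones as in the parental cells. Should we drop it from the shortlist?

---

Ordinarily, signal in a knockout would make me reject an assay. Sequencing excludes a surviving allele, DNase and no-RT controls address genomic DNA, and clean blanks argue against reagent contamination or simple primer dimers. Leftover microRNA should have been diluted away during clonal expansion. The kit is therefore probably detecting real cellular RNA.

To call that a kit failure, though, I need deletion of the hairpin to remove the mature sequence from the cells. That requires the annotated locus to be its main source in HEK293T, and sequencing the deletion doesn't establish this. miR-4466 is a short, extremely GC-rich sequence, and annotations of that kind can be fragments of other RNAs assigned to a plausible genomic hairpin. GC-rich stretches of ribosomal RNA or repeats could supply identical or nearly identical fragments in abundance. I don't know the actual source, and results differ between labs on whether such repeats really supply mature microRNAs, but I consider this a substantial possibility.

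If the same molecule comes from elsewhere, an accurate kit should read nearly the same in parents and clones. If the kit is picking up a merely similar RNA, I would see that pattern too, and the synthetic curve can't separate these explanations. The other vendors help somewhat. Persistence with all three would make me doubt the locus, while a clear parental signal that vanishes with another kit would count against the cheap one. Shared cross-reactivity would still be possible.

I would keep it on the shortlist and hold the year's order until we have small RNA sequencing from the parent and both clones, counting exact mature sequences before any ribosomal or repeat filtering. If the sequence persists, the clones are not valid negatives, and the project needs to reconsider where its RNA comes from. If it is present in the parent and lost in the clones while this kit stays high, I would drop the kit.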